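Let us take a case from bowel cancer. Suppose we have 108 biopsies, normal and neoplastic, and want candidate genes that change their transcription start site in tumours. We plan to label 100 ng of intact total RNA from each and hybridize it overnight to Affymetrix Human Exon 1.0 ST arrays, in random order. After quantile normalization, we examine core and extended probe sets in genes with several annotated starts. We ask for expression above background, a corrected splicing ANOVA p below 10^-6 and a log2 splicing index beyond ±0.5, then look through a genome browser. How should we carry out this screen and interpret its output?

Each probe set reports labelled material bound to a short sequence, so it measures exon abundance plus background, without locating a transcript's 5′ end. Fixed differences in probe affinity largely cancel between groups, and intact RNA and random processing order limit systematic bias.

If no start site changed, false hits could still arise when a whole gene changes expression but one probe set remains at background, saturates or cross-hybridizes. A twofold gene increase with an unresponsive first exon gives a splicing index near −1, passing the cutoff. The background filter removes much of this, and the remainder should usually appear as isolated, flat probe sets on inspection. Tissue composition can also alter isoform proportions, which limits attribution to tumour cells but does not prevent finding candidates.

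The screen is reasonable as planned. Probe sets should be detected in at least one group, preserving on–off starts, and should map uniquely. In the browser, priority belongs to concordant changes across a start-specific region relative to shared exons, especially reciprocal changes between two starts. The output is a credible, incomplete candidate list, with leading genes to be confirmed by start-specific RT-qPCR and 5′ RACE, ideally in microdissected epithelium.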